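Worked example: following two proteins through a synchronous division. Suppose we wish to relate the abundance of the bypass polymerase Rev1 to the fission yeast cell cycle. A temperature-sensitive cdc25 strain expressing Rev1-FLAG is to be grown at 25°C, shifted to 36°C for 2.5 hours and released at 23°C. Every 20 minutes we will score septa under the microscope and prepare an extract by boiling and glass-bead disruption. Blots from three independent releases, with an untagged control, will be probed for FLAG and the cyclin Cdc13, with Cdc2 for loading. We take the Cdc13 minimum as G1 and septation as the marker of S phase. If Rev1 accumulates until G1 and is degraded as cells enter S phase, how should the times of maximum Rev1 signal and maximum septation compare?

The cdc25 block holds cells in late G2, so they enter mitosis together on release. Cdc13 is destroyed at anaphase, a short G1 follows, and DNA replicates as the septum forms. Could these indirect markers make us confuse G1 with early S phase? They blur the exact boundary, but anaphase reliably precedes septation, and we measure protein and septa in the same samples, so that blur will not reverse their order. By the time most cells have septa, Rev1 degradation is under way.

Rev1 should therefore peak first, near the Cdc13 minimum and roughly one or two samples (20 to 40 minutes) before maximum septation, when its signal will already be falling.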